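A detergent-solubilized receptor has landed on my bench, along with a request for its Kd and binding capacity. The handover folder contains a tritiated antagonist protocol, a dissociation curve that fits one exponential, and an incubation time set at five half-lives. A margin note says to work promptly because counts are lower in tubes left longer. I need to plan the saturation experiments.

Before I hurry anything, I need to know where those falling counts end. Continuing loss would suggest inactivation. A steady level above zero would favor slow redistribution toward lower affinity, in which case working promptly overestimates binding. Neither single-exponential dissociation nor a Hill coefficient near 1 excludes that.

Digitonin-solubilized M2 receptor from Sf9 cells behaves this way with N-methylscopolamine at 30 °C. It peaks near 20 minutes, is stable from 9 to 21 hours, and needs about 15. I cannot assume that my receptor shares either the behavior or the timing.

So I will follow specific binding below, around, and above the likely Kd, closely for an hour and then at 3, 6, 9, 15, and 21 hours. I must keep going when the curve first flattens, since that could be its summit. My assay time will lie inside the plateau at all three concentrations, and a separate saturation curve should pass through those endpoints.

A fragile subpopulation dying off could also leave a plateau. If that worries me, I will add saturating radioligand late and see whether the missing binding returns.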